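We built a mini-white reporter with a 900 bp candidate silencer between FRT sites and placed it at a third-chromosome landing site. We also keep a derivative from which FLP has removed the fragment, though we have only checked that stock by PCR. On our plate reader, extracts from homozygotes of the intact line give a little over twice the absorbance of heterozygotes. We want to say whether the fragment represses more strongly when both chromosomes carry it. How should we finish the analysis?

Your excised stock supplies the measurement that matters most. Mini-white without any silencer can yield far more than twice the pigment when homozygous, by an amount that depends on the site. Your roughly twofold rise could therefore hide substantial pairing-sensitive silencing (PSS). Evidence on the size of this excess is limited, so measure it in your own flies.

1. Confirm that excision left mini-white intact and that the two inserts differ only by the removed cassette.
2. Raise heterozygotes and homozygotes of both lines together, and collect flies of one sex and age.
3. Prepare replicate extracts of 30 to 50 heads each, so that pale genotypes are measurable. Read equal volumes, subtract the blank, and express pigment per head.
4. For each zygosity, divide excised pigment by intact pigment. This repression index exceeds 1 for repression and falls below 1 for activation.
5. Calculate **PSS score = (intact heterozygote / intact homozygote) / (excised heterozygote / excised homozygote)**. Carry through the uncertainty in all four means, remembering that readings near background make the score imprecise.
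6. Read a score clearly above 1 as PSS, and one near 1 as little or none. Report all four pigment values and both indices too, since either zygosity can move the score.
7. To test Polycomb dependence, cross both lines into a Polycomb mutant background. Only the intact line should darken. Include transgene homozygotes, because heterozygotes may show no response.
8. Repeat at several sites, each with its own excised control, before generalizing. An element can silence strongly at one site and barely at another. If you later mutate it, compare variants at two or more sites with strong PSS and trust the effects that recur.

Your conclusion will concern reporter output in the adult eye. The fragment's function at its native locus needs a separate test.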